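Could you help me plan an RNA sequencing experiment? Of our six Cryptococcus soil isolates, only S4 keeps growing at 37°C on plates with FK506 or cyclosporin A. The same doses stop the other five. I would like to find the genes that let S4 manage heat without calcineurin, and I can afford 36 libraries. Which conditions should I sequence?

Hold the libraries until you know that S4 does manage without calcineurin. Each drug has to accumulate inside the cell and bind its own partner, FKBP12 or cyclophilin A, and both can fall short in one isolate. Your other five only establish that the stocks work. You could end up profiling cells whose calcineurin is still active.

First make two independent catalytic subunit deletions in S4 and in a sensitive isolate, ideally complementing at the native locus. Expect deletion to hurt S4 more than either drug did. Spot fivefold dilutions with and without drugs, and read them after 48 hours at 24°C and 37°C. If the untreated mutant grows worse than its treated parent, inhibition was probably incomplete.

Next, follow triplicate shaken cultures at both temperatures for up to 96 hours. S4 mutants could look better than the others on plates yet fail equally in broth.

Search for a bypass only if their advantage persists. In either case, sequence mutants against parents to identify calcineurin-dependent genes, sampling before viability falls.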